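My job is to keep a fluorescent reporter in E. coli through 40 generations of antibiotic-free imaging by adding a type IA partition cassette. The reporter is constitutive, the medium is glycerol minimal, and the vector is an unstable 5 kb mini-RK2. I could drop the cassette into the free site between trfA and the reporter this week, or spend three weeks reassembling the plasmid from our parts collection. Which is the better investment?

The quick route wedges a protein-loading site between two genes that I need working. Some DNA-binding proteins don't stay where they land. They extend over the surrounding sequence and can turn down its expression, regardless of where I think one module ends.

Here ParB would load at parS, with trfA on one side and my reporter on the other. Silencing the first could eat up the gain from partition, while silencing the second could make plasmid-bearing cells look empty. Either way I'd see dark cells and might abandon a perfectly good cassette.

Reassembly is worth the time, because it lets me build in barriers. The order will be a symmetric, high-affinity lac operator, the complete operon with its promoter, parS, and a second operator. Origin, trfA, marker and reporter stay outside. The backbone must also carry lacIq, since operators alone can leave retention near the empty vector's level. With abundant LacI, probably acting as a roadblock, more than half the cells may keep the plasmid, though I can't assume that for every cassette. I'll keep lactose and IPTG out of the medium, and plate against a matched empty vector at 0, 20 and 40 generations before booking the microscope.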